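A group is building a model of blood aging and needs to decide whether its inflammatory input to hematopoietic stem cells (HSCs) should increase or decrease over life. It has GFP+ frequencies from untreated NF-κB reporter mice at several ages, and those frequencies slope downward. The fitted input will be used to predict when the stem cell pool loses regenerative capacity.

An HSC joins the positive count when signaling pushes GFP above detection. It leaves when GFP fades or it stops being an HSC. Let a be the detectable activation rate, g the GFP loss rate, and e the excess exit rate of activated cells. For a small positive fraction f:

df/dt ≈ a − (g + e)f.

At steady state, f ≈ a/(g + e).

Doubling a while quadrupling g + e thus halves f. Subthreshold signaling never enters a at all. Fitting inflammatory input to f could consequently give the wrong sign.

Set the direction from fresh cells instead, using phospho-p65 in pooled lineage-negative Sca-1+ c-Kit+ cells and HSC Il6 mRNA, IL-6R and TLR4. Model declining input only if these decline.

Next, check that activation remains detectable in old cells after eight hours with LPS plus Pam3CSK4. Probe exit by replating sorted HSCs and calculating 1 − (GFP+ secondary colonies / GFP− secondary colonies). A deficit growing with age supports greater exit but cannot quantify e. This model is illustrative, so vary e until fate tracing constrains it.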